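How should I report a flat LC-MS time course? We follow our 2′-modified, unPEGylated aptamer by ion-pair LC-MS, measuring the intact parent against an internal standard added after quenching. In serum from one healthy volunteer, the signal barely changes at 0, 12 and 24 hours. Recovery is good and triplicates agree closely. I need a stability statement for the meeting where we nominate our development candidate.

Writing "stable in human serum" would credit your molecule with what may be your volunteer's low nuclease activity. Someone else's serum could shorten its half-life by a factor of ten or more, however precise the spectrometer. Gentle serum also makes strong and mediocre candidates look alike. For now, report "half-life above 24 hours in one donor's serum."

For nomination, collect unheated serum from at least three donors and incubate a clinically validated aptamer in parallel under identical conditions at 37 °C. PEG-free pegaptanib is suitable if the chemistry and end protection are comparable. Your internal standard cannot fill this role because it never meets active enzymes.

Add early samples at 5, 15 and 30 minutes and 1, 2, 4 and 8 hours. Normalize each parent signal to time zero, fit exp(−kt), and tabulate 0.693/k and the candidate-to-reference half-life ratio by donor. If everything stays flat, seek more active serum.

Parity or better in reactive serum supports nomination, provided binding survives and ordinary sera allow enough working time. Evidence for that criterion is sparse, so rerun near ties.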